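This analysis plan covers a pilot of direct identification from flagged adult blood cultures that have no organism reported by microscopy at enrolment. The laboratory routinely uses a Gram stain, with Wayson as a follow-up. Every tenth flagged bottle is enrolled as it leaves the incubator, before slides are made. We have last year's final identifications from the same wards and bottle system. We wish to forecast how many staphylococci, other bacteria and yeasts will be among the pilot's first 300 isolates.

A hasty forecast that treated these bottles as smear-negative would greatly overstate the yeasts. Enrichment for yeasts, particularly Candida albicans, occurs when cultures qualify by passing undetected through both Gram and Wayson examination. Bacteria are then removed much more efficiently than yeasts, and prevalence must be weighted by each group's chance of being missed twice.

Here, enrolment takes every tenth bottle before any slide exists. Easily seen organisms are as likely to enter as elusive ones, so we will use the ordinary isolate distribution without weighting.

After excluding quality control material, we will calculate each group's proportion, p, of last year's isolates. Its expected count will be 300p, with an approximate 95% sampling range of 300p ± 1.96 × √[300p(1 − p)]. For rare groups, we will take the limits directly from the binomial distribution. These ranges may be somewhat narrow, because patients can contribute several bottles and p is itself estimated. At completion, we will tabulate observed against expected counts, retaining every enrolled isolate whatever its smears eventually show.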